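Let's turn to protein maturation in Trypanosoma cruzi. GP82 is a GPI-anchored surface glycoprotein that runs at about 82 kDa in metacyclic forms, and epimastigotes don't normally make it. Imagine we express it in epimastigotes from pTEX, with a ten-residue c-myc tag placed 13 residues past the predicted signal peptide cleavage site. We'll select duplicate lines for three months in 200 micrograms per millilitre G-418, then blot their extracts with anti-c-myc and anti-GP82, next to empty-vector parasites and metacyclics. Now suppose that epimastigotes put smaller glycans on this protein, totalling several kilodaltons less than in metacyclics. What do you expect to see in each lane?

The first consideration is whether the tag conceals the glycan difference. Ten c-myc residues add about 1.2 kDa, so a glycan deficit of, say, 4–6 kDa leaves a product roughly 3–5 kDa lighter. That corresponds to roughly a millimetre or more on a suitable minigel, modest but visible in adjacent lanes. Glycans affect mobility irregularly, so the shift will not measure their mass exactly.

The tag should survive maturation. It lies 13 residues beyond the predicted signal cleavage site, allowing for an error of several residues, and far from the C-terminal segment removed during GPI attachment. Three months of selection should also give ample time to establish expressing lines. Spontaneous metacyclics could contribute native GP82, but should be scarce in log-phase cultures.

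With anti-c-myc, both transfected lines should show a band somewhat below 82 kDa, roughly in the upper 70s, while empty-vector parasites and metacyclics should be blank. With anti-GP82, the transfectants should show that same faster band, metacyclics should show the native band at about 82 kDa, and empty-vector epimastigotes should show essentially nothing. The duplicate lines may differ in intensity because of plasmid copy number, but should agree in band position.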